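How can an average move when no individual has changed? In the developing fly wing, patches of slow-growing cells occupy less space in males than in females, for reasons nobody knows. Dissect mostly males for one group and mostly females for another, and average patch coverage will differ without any treatment at all.

The mixture can also vary along a scale. Pooled lung-function equations predict larger volumes for the very old than any of the earlier ancestry-specific equations. The balance of ancestries varies with age, and the curve probably records that as an effect of ageing. Both averages depend on who contributes to them.

**Worked case**

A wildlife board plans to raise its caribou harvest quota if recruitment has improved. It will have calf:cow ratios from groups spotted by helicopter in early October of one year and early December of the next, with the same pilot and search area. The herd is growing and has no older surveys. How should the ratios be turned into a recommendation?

Here, too, the contributors may differ. Cows with and without calves take the place of the two sexes, and season takes the place of age. If mothers are the last to gather into easily spotted groups, December will flatter the herd, and the board could allocate a surplus that doesn't exist. Larvae can be sorted, but unseen cows cannot, so the remedy has to work through the date.

Although that explanation is untested, observed ratios can rise through autumn while calves are being lost. Lacking local history, the board should use scenarios: in a growing herd, a 60-day delay could add roughly 10 to 28 calves per 100 cows. If growth has turned to decline, expect much less, or even a slight drop. Subtract each extreme from the December ratio and include sampling error. An apparent gain of 12, for example, would not establish improvement. Recommend a higher quota only if the gain persists throughout, and estimate a local slope as surveys accumulate.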